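Does waiting longer always give you more? Consider a fly larva whose gut can no longer export fat properly, because we've blocked the protein dynamin. Droplets fill the cells within hours. Come back tomorrow and they have dwindled, possibly because fat has stopped coming in too.

Or inject a trace of manganese into a mouse's cortex and follow it by MRI. Even faraway targets can light up that same day and dim overnight, probably because removal outruns delivery. Both effects crest early, so the patient observer underestimates them.

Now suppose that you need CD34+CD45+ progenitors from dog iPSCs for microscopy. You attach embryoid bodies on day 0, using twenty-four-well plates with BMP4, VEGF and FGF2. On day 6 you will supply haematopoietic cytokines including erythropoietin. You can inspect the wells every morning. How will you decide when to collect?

You are again chasing something in transit, which later events can remove. The progenitors are your droplets, or your bright spot, though we don't know what removes them. Wait for crowds of floating cells and your slides will be largely erythroid.

Here is what no analogy could tell you. In this protocol the double-positive cells arrive on days 6–7, around the medium change itself, and can be gone by day 9. So watch for the first round cells and collect about a day later, normally on day 7. Confirm that for your line by staining every day from 5 to 9, and sort for both markers together.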